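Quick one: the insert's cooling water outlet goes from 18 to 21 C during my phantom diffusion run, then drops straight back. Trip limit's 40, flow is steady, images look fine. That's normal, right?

Yes, that's normal. Diffusion sequences work the gradients hard, and a 3 C rise that drops straight back afterwards is just the water carrying the heat away. With steady flow, good images and 19 C to spare before the trip, you can carry on.

For scale, each litre per minute removes about 70 W per degree of warming, so at 10 litres per minute your rise would amount to roughly 2 kW. On a longer run, expect the outlet to level off, perhaps with a small wobble as the chiller cycles. A heavier protocol will settle higher, because heating goes roughly with the square of the RMS gradient current. The windings run warmer than the water, so glance at the internal sensors too, if you have them, when you first try something much more demanding.

It's worth jotting down today's protocol, flow, and inlet and outlet temperatures as a baseline. I'd only look into it if the same run began giving a noticeably bigger rise, kept climbing without levelling off, or took much longer to cool. In that case, check the flow, strainer and chiller first.

If you're taking ADC values from the phantom, record its own temperature as well, since water diffusivity changes by about 2 to 3% per degree.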